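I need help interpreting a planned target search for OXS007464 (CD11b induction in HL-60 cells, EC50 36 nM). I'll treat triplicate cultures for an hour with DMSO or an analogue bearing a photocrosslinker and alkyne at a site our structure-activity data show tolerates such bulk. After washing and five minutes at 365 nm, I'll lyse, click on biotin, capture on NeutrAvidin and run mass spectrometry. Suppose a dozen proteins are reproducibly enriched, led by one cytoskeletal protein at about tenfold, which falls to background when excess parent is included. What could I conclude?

Your probe differs from the parent by its crosslinker and alkyne, so it could have lost the relevant activity. However, you placed them at a site known to tolerate bulk, and competition shows that the parent itself affects this interaction. A CD11b dose response with the probe would confirm activity, but an inactive probe is unlikely.

The DMSO sample lacks any photoreactive group, so that comparison cancels bead background but leaves nonspecific photolabelling, which favours abundant cytoskeletal proteins. The competition sample is the better comparison because it contains the same probe. Nonspecific labelling should largely persist there, whereas yours disappears. The parent could instead alter the protein's abundance or extractability, but a roughly tenfold loss within an hour is unlikely and would show in the input lysate.

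You could conclude that the cytoskeletal protein is a specific, parent-competable binder in living cells, probably directly or possibly through a closely associated partner, and is your leading candidate target. The other proteins remain unproven unless they are also competed. To show that this binding drives CD11b induction, test the purified protein, check whether binding tracks cellular potency across active and inactive analogues, and perturb the protein independently.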